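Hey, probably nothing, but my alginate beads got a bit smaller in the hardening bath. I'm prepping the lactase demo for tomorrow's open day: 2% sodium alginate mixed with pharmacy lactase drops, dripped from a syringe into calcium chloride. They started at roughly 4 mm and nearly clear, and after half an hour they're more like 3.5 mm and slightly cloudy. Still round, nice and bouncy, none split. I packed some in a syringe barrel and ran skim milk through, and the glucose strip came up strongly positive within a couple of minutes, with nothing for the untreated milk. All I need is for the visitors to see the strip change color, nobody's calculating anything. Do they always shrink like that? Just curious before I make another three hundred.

Yes, they always do that, so go ahead and make your three hundred. Calcium pulls the alginate chains together as the gel sets, squeezing out some water and making the beads slightly cloudy. Going from 4 mm to 3.5 mm is entirely ordinary, and a strong positive strip with a negative on untreated milk shows that the demo works.

Keep the recipe and the half hour of hardening the same. Three hundred beads of that size take about 10 mL of mixture, so make 15 to 20 mL to allow for spares. Rinse them and keep them damp in a closed container in the fridge, since soaking overnight in lots of liquid lets some lactase seep out.

Tomorrow, let the beads and milk reach room temperature before you start, because cold milk will slow the reaction. Flush the column with water between groups, and put an untreated milk strip beside each test so visitors can see the difference.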